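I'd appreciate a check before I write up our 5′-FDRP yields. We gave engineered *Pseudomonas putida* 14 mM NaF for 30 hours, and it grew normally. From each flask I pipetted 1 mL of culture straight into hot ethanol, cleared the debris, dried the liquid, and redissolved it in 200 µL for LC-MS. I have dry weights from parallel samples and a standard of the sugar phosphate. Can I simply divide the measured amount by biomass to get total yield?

Yes, that calculation suits your samples. Yields come out too low when fluoride-fed cells are separated from their medium and only the pellet is analyzed, because most 5′-FDRP can be outside even when growth is normal. You put the culture straight into ethanol, so your extract already contains product from both cells and medium.

1. Calibrate with standards in an identically prepared extract of a nonproducing culture, since concentrated medium salts can suppress the signal.
2. Spike a parallel culture sample before the ethanol step. Recovery is the increase in measured amount divided by the amount added.
3. Multiply each measured concentration by 0.2 mL and divide by recovery. This gives the amount in 1 mL of culture.
4. Divide by the dry cell mass in 1 mL of the same culture.
5. Report the mean and spread across flasks as total 5′-FDRP per milligram of dry cells.

You need no separate supernatant assay or membrane stain, because the product's location does not change this total.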